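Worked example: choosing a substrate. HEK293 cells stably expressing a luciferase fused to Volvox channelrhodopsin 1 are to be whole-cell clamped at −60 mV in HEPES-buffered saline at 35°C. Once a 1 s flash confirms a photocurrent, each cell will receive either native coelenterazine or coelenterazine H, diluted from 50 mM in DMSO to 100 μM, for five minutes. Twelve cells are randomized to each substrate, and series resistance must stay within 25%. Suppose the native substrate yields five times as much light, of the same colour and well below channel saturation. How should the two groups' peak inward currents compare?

Well below saturation, channel opening is roughly proportional to photon supply. Both substrates emit the same colour, so their photons are equally effective, and clamping at −60 mV gives both groups the same driving force. Randomization spreads differences in expression between them.

Could the substrate solution itself produce an inward current that passes for channel activation? To change the comparison, it would have to rival the light-driven current. Diluting 50 mM to 100 μM leaves 0.2% DMSO in both groups, which HEK293 cells ordinarily tolerate well for five minutes. These cells have little native conductance at −60 mV, and there is no particular reason for either of two closely related luciferins, at a usual working concentration, to open a large one. A small shared leak would trim the ratio somewhat, but would neither create nor reverse the difference.

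Native coelenterazine should therefore give a mean peak inward current, measured from the pre-substrate baseline, roughly five times that of coelenterazine H, making it the substrate to choose.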